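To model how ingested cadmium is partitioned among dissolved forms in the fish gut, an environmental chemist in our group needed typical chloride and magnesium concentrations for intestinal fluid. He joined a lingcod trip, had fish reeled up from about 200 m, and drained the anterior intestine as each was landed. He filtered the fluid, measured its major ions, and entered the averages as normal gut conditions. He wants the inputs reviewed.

Sampling at landing is customary, but it may capture seawater forced into the gut during ascent, even though lingcod lack a swim bladder. That would inflate anterior Cl⁻, Na⁺ and osmolality and dilute Mg²⁺, skewing his model.

He should take his inputs from fish rested in aerated seawater at habitat temperature, unfed and unhandled for the last four days or more. Recovery time is uncertain, so he should sample from about nine days until concentrations settle. The existing averages become a capture-affected comparison, although a real pressure effect cannot be excluded.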